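When an assay cannot distinguish belonging to a compartment from accompanying it, the compartment gets too much credit. In flow chambers, bacteria that have merely settled are stained along with attached biofilm, so a mutant that can barely stick looks only mildly impaired. Every replicate repeats the error. A faster flush before imaging clears the loose cells, leaving those that really belong.

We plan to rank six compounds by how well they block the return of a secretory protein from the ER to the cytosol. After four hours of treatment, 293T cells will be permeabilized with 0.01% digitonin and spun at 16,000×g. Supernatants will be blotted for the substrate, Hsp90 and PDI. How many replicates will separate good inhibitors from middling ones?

Here too, everything left in the sample counts as a member. Small transport vesicles stay in this supernatant as settled bacteria stay in the chamber, and their cargo has never crossed into the cytosol. An excellent inhibitor could therefore look middling, however often you test it. PDI gives no warning, since it largely stays in the ER. The band is an upper bound on free protein extracted, so correct the measurement before choosing a sample size.

1. Respin each supernatant at 100,000×g for 30 minutes at 4°C.
2. Confirm that Hsp90 remains and the vesicle marker ERGIC-53 is gone.
3. Treat both supernatants with trypsin, adding no detergent. Free substrate should disappear.
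4. Set the replicate number from the scatter among cleared samples.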